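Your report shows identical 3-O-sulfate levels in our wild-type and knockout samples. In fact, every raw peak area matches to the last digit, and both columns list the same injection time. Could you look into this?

That is almost certainly one injection reported twice, and I'm sorry it reached you. Separate runs don't match to the last digit or share an injection time. Please set the comparison aside, as it currently says nothing about your knockout, and either column could be the wrong one.

I'll check these possibilities, likeliest first:

1. One set of results was pasted or linked into both report columns. If the original export shows different values, I'll rebuild the report from it.
2. The same raw file was assigned to both samples during processing. If the export is duplicated but two distinct raw files exist, I'll reassign and reintegrate them.
3. One sample was never acquired, or its file was overwritten. If only one run survives, I'll reinject both digests together with a blank and standards.

The quickest test is to compare the instrument log with the raw files' timestamps and vial positions, so I'll start there and check the rest of the batch for the same error. You'll get a corrected report with both chromatograms, file names and injection times.

If too little digest remains, I'll need to repeat the preparation, so please keep any spare wild-type and knockout material frozen. Please also let anyone who has received these numbers know that they're being replaced.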